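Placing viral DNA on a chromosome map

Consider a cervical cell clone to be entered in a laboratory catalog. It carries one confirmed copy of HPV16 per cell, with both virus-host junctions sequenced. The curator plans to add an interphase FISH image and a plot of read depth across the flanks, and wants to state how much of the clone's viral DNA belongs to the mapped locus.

Assign all of it to that locus. Assignment needs more work in lines with many copies, where a virus-only tandem array can go unnoticed alongside a mapped virus-host array. Those lines call for fiber-FISH to identify the arrangements and a single-cutter Southern blot to estimate their shares.

This clone has a single confirmed copy, anchored to host sequence at both ends, so there is nothing left to divide. Neither extra assay is needed. Enter one copy at the mapped site, together with the two junction coordinates.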